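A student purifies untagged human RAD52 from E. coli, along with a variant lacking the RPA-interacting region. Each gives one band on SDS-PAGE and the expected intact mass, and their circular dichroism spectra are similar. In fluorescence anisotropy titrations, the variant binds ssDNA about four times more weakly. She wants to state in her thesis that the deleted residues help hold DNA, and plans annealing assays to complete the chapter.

**1. What else could explain the weaker binding?**

The deletion may have changed the mixture of rings. RAD52 can form open rings of ten or fewer subunits and closed rings of eleven, which match in all three of her quality checks. Closed rings can bind roughly tenfold more weakly and lack stimulation by RPA, and this deletion can enrich them. For independent forms and trace DNA, with open fraction f:

1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed)

A fall in f could therefore explain her whole effect. The affinity gap is approximate, and labs differ on whether open rings appear at all, so she must check both preparations.

**2. How should she obtain comparable samples?**

She should run each on Resource S in 25 mM HEPES pH 7.0 with reductant, using a 0.2–0.6 M NaCl gradient. Gel filtration is unreliable for this separation. Open rings elute first, but deletions alter charge, so peak identities need electron microscopy class averages.

If both forms appear, she fits two Gaussians to the absorbance trace and reports f = A₁σ₁/(A₁σ₁ + A₂σ₂), where A is height and σ is width. To collect them, she holds the salt where the first peak elutes, about 0.28 M for untagged wild type, for five column volumes before resuming. She then gel-filters the pools separately and reruns them on the exchanger after storage.

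**3. Which comparison tests her claim?**

She should compare open with open at equal nominal ring concentrations, counting ten subunits per open ring and eleven for any closed pools. After repeating the binding titration, she measures annealing in magnesium buffer with and without RPA. Strands should be near 70 nucleotides, since 40-mers miss the stimulation. Starting with about 0.3 nM strands and RPA, she titrates from below one ring per strand because excess RAD52 inhibits.

A defect that vanishes points to control of ring opening. One that remains suggests an additional role, requiring a direct binding test. A shifted ratio alone establishes no cellular function, because closed rings may reflect overexpression.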